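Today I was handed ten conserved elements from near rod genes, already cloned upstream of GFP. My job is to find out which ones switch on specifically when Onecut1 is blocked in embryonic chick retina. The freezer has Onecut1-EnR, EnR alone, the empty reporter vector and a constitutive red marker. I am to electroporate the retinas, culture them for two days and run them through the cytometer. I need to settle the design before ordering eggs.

The natural first move is to compare Onecut1-EnR with EnR for each element and keep whatever rises significantly. But would an enhancer with no connection to rods pass that test too? It could, since this fusion can raise unrelated reporters around 2- to 4-fold. EnR alone won't account for an effect of the fusion, and the empty vector may sit near zero either way.

So what I most need is an unrelated enhancer that actually gives signal. I'll put a bipolar-cell enhancer in the same backbone and add other references if I can. I must check that each is countable at harvest and that Onecut1 doesn't specifically control it or its cell type.

I'll keep the empty vector for leakiness. A rhodopsin promoter should go up and a Onecut1-dependent Thrb enhancer should go down, which will tell me the blockade worked. Every reporter gets the red marker and each effector separately, with four retinas per condition, in two independent experiments.

For each reporter I'll take the mean percentage of red cells that are green, then divide the fusion value by the EnR value to get F. The deciding number is S = F(candidate) / F(bipolar). An element counts only if it rises significantly and S is clearly above 1 both times. I can judge that from the reporter-by-effector interaction on log percentages, with intervals adjusted for ten candidates. Anything that keeps pace with the bipolar enhancer gets recorded as indistinguishable from background, even with a tiny p-value.

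I'll read the raw percentages too, because high baselines limit F and tiny ones make it erratic. Overlap with a second-color rod reporter can then confirm where the hits are active, though it can't establish specific induction.

The published basis for that background range is narrow, so I'll trust my own reference. I may miss modest responders, and my hits could still be indirect.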